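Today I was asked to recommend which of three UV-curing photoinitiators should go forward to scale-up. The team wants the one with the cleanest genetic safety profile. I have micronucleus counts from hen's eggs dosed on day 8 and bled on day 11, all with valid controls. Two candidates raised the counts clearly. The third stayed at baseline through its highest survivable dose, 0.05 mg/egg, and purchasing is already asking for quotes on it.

I can't recommend the third yet. Toxicity stopped it far below 1 mg/egg, so it could be a genotoxin that simply kills young embryos first. The two positives stand.

I'll request fresh range-finding with one day-9 application, going above 0.5 mg/egg if solubility allows. Waiting that day can buy severalfold more dose, though precedents are few and our survival counts must confirm it. Then I need at least three doses up to the new 40% viability limit, both controls and day-11 blood. Dosing daily offers no established advantage. The scale-up choice waits for that result.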